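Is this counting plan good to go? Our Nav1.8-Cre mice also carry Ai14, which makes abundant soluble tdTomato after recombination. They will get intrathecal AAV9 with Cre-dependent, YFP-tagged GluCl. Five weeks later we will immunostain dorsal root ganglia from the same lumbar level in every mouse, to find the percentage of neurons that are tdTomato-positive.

Best answer: Variation between spinal levels is the obvious concern, and your fixed level removes it.

Antibody counts in virus-injected ganglia can also mislead, but that requires a target so scarce that expressing cells blend with the rest. Tagged GluCl can be such a target, probably because channel fusions accumulate poorly. Counting it calls for in situ hybridisation for the tag's mRNA, a negative-probe cutoff, and injected Cre-negative controls.

You, however, are counting tdTomato, which fills the cell and comes from the mouse's genome regardless of viral expression. The scarcity is missing, so positives will stand out. Go ahead with your usual stain and a neuronal marker, and divide red neurons by all neurons scored.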